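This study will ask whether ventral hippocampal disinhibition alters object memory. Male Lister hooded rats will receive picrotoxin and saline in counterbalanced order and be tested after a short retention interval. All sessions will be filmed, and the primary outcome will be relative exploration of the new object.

Without aversive stress, 100–150 ng per side lowers sampling and can elicit seizure-related signs in most such rats. Given disagreement between laboratories, we will first check our dose against saline. Signs over 30 minutes, sampling, locomotion and object times will accompany the index, (novel − familiar)/(novel + familiar).

Claims about hippocampal dependence will require dorsal muscimol, which impairs preference even at one minute.

If a deficit comes with confounds, "picrotoxin impaired memory" would overstate it, as would "seizures explain the deficit." We will write "picrotoxin reduced novelty preference" and specify the accompanying effects.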